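A neurobiologist would naturally assume that plasmids electroporated from an adult mouse's brain ventricle reach the nearby stem cells. Yet almost none of those that form spheres in culture are labelled, probably because delivery favours the ventricle's lining.

Likewise, soon after a mouse heart attack, a fluorescent reporter for activated fibroblasts misses most of them, probably because it trails the activation protein. The glowing cells are largely genuine, but so are many dark ones. In both cases, visible success conceals poor coverage.

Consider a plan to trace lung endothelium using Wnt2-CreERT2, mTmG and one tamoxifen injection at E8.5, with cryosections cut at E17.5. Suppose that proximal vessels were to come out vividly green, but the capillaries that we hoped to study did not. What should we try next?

Again, some cells are being allowed to vouch for the rest. The green vessels correspond to the ventricle's lining, and unrecombined progenitors to the missed stem cells or fibroblasts. Hunting for a separate capillary ancestor would mean discarding a real contribution.

Waiting helps in the heart, but it cannot switch an allele once the pulse has passed. Change the reporter instead. Although both occupy Rosa26, the fainter R26R-EYFP can label over tenfold more cells than mTmG with this driver, a gap that remains unexplained. Breed littermates carrying one or the other, keep the induction unchanged, and stain thick sections with anti-GFP. Look for labelled endomucin-positive, VWF-negative cells, using tamoxifen-free embryos to exclude leak.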